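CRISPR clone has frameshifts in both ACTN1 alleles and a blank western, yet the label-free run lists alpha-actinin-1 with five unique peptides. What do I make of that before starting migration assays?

My best bet is that the knockout is real and those peptides are misassigned or carried over, but check before committing to the clone. Being listed says little, since a protein with close relatives can be absent and still collect several unique peptides. Map the ACTN1-specific peptides seen in the parental line, then compare how much of that sequence the clone covers and each peptide's intensity. Patchy coverage at trace intensity, with ACTN4 still strong, points to background, though it cannot exclude very low expression.

Next see whether the five have their own MS/MS spectra in the clone. Match between runs can transfer identifications from wild type, so search the clone's files alone with it off, or inspect the fragment traces if this was DIA. Then check uniqueness against a complete database, treating leucine and isoleucine as equivalent. ACTN4 is abundant and very similar, and "unique" can mean unique to a protein group, or simply distinct.

If the peptides are convincing but weak, look at injection order. Carryover from a parental sample is common with abundant cytoskeletal proteins. A fresh digest run after blanks and before any wild type should settle that. If a few percent persists, suspect contaminating parental cells, check by immunofluorescence or deep amplicon sequencing, and reclone if necessary.

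Substantial signal in that clean run suggests residual protein from exon skipping or a downstream start, which your western could miss if the epitope is lost. Map the peptides and epitope against the cut site. Peptides only downstream suggest reinitiation, peptides on both sides suggest skipping, and peptides only upstream suggest a truncated product. Confirm with RT-PCR across the flanking exons and an antibody to another region, viewing the whole membrane. A shortened actinin could retain function or interfere through dimerisation, so in that case switch clones or delete most of the gene with two guides.

If reanalysis or the clean run leaves no signal, or only scattered traces, go ahead with migration. Use two independent clones, ideally with a rescue, and check ACTN4 levels in your existing data, since compensation could mask a phenotype.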